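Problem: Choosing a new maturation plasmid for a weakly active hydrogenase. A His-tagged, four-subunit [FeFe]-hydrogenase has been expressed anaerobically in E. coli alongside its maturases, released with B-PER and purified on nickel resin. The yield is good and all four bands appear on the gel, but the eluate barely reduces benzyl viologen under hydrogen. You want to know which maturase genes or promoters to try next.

Good bands with little activity can arise during detergent lysis, which can leave a complex purifiable but tens of times less active. Before changing plasmids, sonicate fresh cells below 10 °C in lysis buffer containing 1 mM dithiothreitol and, for flavin-containing complexes, 2 mM flavin mononucleotide. Nitrogen-saturated buffers and argon flushing can provide enough oxygen protection. Adopt the additives together with sonication, because the evidence covers one enzyme and the cause is unresolved. Compare activity per milligram with your earlier preparation, and pursue maturation only if it stays low.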